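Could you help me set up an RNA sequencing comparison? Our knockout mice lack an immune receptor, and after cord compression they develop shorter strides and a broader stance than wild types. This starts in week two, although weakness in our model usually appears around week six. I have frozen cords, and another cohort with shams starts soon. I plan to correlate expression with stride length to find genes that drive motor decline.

Your gait change arrives a month before weakness should, which makes me suspect pain. The knockout could be sparing motor capacity while making walking hurt. Your supposed decline genes might then be pain genes, or even protective ones.

Hold the sequencing until the new cohort gives you a sound motor score. Run von Frey and tail flick tests on everyone before surgery and every other week. Weak mice may simply withdraw less, so if possible, stimulate the sural nerve under anesthesia and compare both thresholds and amplitudes of lumbar dorsal horn potentials.

At the end, measure swim speed in 25–30°C water, where sore paws bear little weight, discarding pauses and wall contacts. Only then begin five days of rotarod training and average three accelerating trials. Earlier practice could conceivably act as therapy.

Correlate expression with those two outcomes, scaled to each genotype's shams, and analyze sensitivity separately. If knockouts are more sensitive yet outperform wild types, guarding is likely. That link is still largely inferred, so see whether an analgesic that doesn't sedate them improves their walking.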